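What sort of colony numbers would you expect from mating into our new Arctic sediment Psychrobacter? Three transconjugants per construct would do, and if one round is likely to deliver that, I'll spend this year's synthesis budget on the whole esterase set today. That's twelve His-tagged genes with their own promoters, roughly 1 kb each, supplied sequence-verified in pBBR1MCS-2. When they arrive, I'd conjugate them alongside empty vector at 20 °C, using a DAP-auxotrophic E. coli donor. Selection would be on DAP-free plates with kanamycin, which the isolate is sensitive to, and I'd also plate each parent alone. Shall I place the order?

Three colonies is a low bar when a plasmid transfers and replicates well, since a working mating often gives tens to thousands. The difficulty is that nothing you've described shows this vector can establish itself in this isolate. The pBBR1 replicon has a broad host range, but that doesn't cover every Gram-negative bacterium, and even success in another Psychrobacter wouldn't settle it. Some labs have got it to work in this genus and others haven't. Environmental strains differ in restriction systems, resident plasmids and their ability to support a foreign replicon. Your yield could be plentiful or zero, and a zero would probably apply to all twelve constructs together.

The mating design itself looks reasonable. Omitting DAP removes the donor without needing a recipient marker, you know the isolate is kanamycin-sensitive, and the single-parent plates will expose background growth. Transfer from E. coli is likely to be slower at 20 °C, but that is a fair compromise for a cold-adapted recipient. Inserts of 1 kb add little burden, and sequence verification rules out construction errors. An individual esterase could be troublesome, but that would cost you one construct, whereas an unsuitable backbone would cost you the set.

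Your empty-vector control asks exactly the right question, only it currently comes after the year's budget is spent. If the plasmid cannot replicate or its resistance gene works poorly in this host, repeating the mating won't help. The genes would be recoverable, but you would face twelve subclonings that the supplier could have spared you. The empty vector needs no synthesis, and testing it should take a week or two.

Don't order today. Mate empty pBBR1MCS-2 into the isolate under your planned conditions, restreak a few colonies on kanamycin, and confirm that they are Psychrobacter from which intact plasmid can be recovered. If one mating gives dozens of colonies and those you test are real, order the set as designed. If it gives few or none, try another mobilisable backbone, preferably with a replicon from a Psychrobacter plasmid, and have the genes supplied in the one that works.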